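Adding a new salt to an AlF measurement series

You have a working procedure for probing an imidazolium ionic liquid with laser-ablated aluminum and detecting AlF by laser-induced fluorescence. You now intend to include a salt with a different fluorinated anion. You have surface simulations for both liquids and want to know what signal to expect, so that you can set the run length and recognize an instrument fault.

**Expect differences between anions.** A signal far from the simulated prediction need not indicate a fault. For ethyl- and octyl-methylimidazolium salts at 320 K with 532 nm ablation, bistriflimide outproduces triflate 10–15 times over. Tetrafluoroborate keeps pace with bistriflimide on a fraction of the exposed fluorine.

**Measure the pair.** Run the new salt in alternation with the bistriflimide of the same cation at your working fluence. Divide their integrated signals and compare the result with their simulated exposure ratio. Check purity if a mismatch is unexpected, remembering that weak triflate is normal.

**Strengthen faint signals.** Use about 42 J/cm² for weak producers, and repeat the pairing there. Some surface sensitivity could be lost. At any fluence, obtain independent confirmation before reporting yield as exposure.

**Will high fluence always be enough?** No, that cannot be promised. It brings these triflates into measurable range, but other ions, mixtures and temperatures are uncharted and each needs its own paired run.

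**Set the run length.** If the two ratios are close, plan this pair from the simulation. If they are far apart, plan from the measured ratio.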